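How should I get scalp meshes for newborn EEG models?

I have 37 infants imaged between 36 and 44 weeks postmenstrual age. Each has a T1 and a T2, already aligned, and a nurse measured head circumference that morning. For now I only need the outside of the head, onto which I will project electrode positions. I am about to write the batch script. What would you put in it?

Leave the T2 out of the scalp step. It looks like free information, but in newborns it can make Betsurf's larger errors two to three times as big, even at term.

After rejecting heads that are clipped, swollen or blurred, apply Otsu's threshold to T1. For each candidate cutoff, calculate w0 × w1 × (m0 − m1)², using the proportions of voxels below and above it (w) and their average intensities (m). Keep the highest-scoring cutoff, fill the mask axially, coronally and sagittally, and mesh its outermost voxel layer.

Run T1-only Betsurf alongside it. Expect similar averages, but much smaller worst misses from thresholding.

To verify this, outline roughly three infants at each of four ages, and have someone redo a couple to show human disagreement. Compute nearest distances from manual to automatic boundaries and back. Examine each infant's mean, 95th percentile and maximum by age, breaking near-ties on the last two. Compare model circumferences with the nurse's readings too.

Do run these checks, because the evidence is narrow and references drawn on T1 may flatter T1 methods.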